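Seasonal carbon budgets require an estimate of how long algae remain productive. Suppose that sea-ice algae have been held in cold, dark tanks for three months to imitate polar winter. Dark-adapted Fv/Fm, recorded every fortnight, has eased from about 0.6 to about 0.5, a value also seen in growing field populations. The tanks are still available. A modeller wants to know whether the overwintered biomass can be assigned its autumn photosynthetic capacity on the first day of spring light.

That assignment requires evidence of electron flow under illumination. Fv/Fm supplies none, since it measures the potential efficiency of whichever photosystem II units continue to fluoresce. It can stay near 0.5 while transport falls below detection, so the budget could credit inactive cells with full production.

Run rapid light curves on dark-adapted tank samples, using successive 20-second steps over a range that saturates fresh algae. At irradiance E, compute rETR = 0.5 × E × (Fm′ − F)/Fm′. Given a measurable response, fit rETR = E/(aE² + bE + c) and derive rETRmax = 1/(b + 2√(ac)). Compare this with autumn curves if any exist, remembering that relative transport is not a carbon fixation rate.

If there is no response, and a filtered blank and active algae confirm that the instrument works, immediate production is unsupported. The cells may nevertheless be dormant. Follow them with repeated curves for a week or more in favourable conditions to estimate any recovery lag, which cannot safely be borrowed from other algae. Without curves, tell the modeller only that variable fluorescence survived the winter treatment.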